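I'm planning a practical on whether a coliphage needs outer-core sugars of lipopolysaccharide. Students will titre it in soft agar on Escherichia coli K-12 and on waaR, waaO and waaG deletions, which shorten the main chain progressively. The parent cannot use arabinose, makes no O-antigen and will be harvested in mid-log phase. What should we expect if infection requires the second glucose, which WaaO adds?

Deletion series read by a single endpoint can mislead when the deletion makes another path available. In smooth Salmonella, cutting back the core also clears away the O-antigen canopy, and a phage may then infect through a protein beneath it. Mutants stay sensitive despite losing a sugar that the parent's infection depends on.

For that to happen, the parent must have a canopy to lose. Yours is already rough, so all four strains are alike in that respect, and the ordinary reading applies.

If the second glucose is required and the sugars beyond it aren't, expect plaques on the parent and ΔwaaR, with few or none on ΔwaaO and ΔwaaG. Use the panel as it stands, and have students divide each mutant's titre by the parent's to locate the drop.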